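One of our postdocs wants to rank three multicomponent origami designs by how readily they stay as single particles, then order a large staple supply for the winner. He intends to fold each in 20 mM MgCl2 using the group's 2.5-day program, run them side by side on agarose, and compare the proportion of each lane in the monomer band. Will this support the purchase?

His ranking could reflect the program as much as the designs. A 2.5-day ramp produces many more multimers and aggregates than a 1–4 hour anneal confined to the folding window, with little difference in the monomer band. This is known for a few comparable structures, and he can't assume his three would suffer equally. He might reject one that folds cleanly in an afternoon.

He should give each design its own window, since a shared guess could miss one entirely. For each mixture, he can denature at 67 °C, follow scattering at 350 nm through 30-minute, 1 °C downward steps, and keep the steps with large rises. Fresh samples then need 15 minutes at 67 °C, 30–60 minutes per retained step, and prompt cooling to 4 °C.

Scattering itself cannot rank purity, because it responds to both monomers and clumps. He should compare equal gel loads, verify each leading band by electron microscopy, and buy staples for the correctly shaped design that performs best after its own short anneal.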